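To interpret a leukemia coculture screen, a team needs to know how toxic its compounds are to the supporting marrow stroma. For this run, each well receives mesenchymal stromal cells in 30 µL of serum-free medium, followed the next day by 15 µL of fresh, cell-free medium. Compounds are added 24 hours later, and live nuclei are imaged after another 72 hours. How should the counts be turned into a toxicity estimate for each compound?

Suppose a vehicle well ends with N live stromal cells, and concentration c leaves a fraction f(c) of that number. If imaging detects a constant proportion k, the expected counts are kN and kNf(c). Their ratio is f(c), because k and N cancel.

That cancellation can fail when primary leukemia cells are added in fresh serum-free medium, since the stroma may detach into clumps and make k vary between wells. Suspending those cells in stroma-conditioned medium reduces the problem. Here the addition contains no cells, and stroma on its own stays intact in fresh medium. The planned top-up is therefore appropriate, and no conditioning is needed.

After the usual checks of focus and segmentation, divide each live count by the plate's mean vehicle count. Then fit f(c) = B + (1 − B)/(1 + (c/E)^h), where B is the lower plateau, h is the slope and E is the half-maximal concentration. Report E and B with their uncertainties. Cell loss that rises with dose can be read as an effect of the compound on the stroma.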